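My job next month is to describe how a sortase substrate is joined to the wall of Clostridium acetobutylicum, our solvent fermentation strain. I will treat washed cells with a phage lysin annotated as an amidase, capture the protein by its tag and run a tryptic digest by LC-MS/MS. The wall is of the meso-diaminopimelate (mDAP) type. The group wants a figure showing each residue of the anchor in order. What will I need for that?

The natural first try is to build stems starting at L-Ala, as the annotation implies, and draw whichever matches the precursor. But a match at +372.164 Da wouldn't settle my figure. A tetrapeptide that has lost its first alanine has the same formula as an untrimmed tripeptide.

Protein freed from intact C. difficile by the catalytic domain of CD27L, another presumed amidase, carries stems that start at D-Glu, and the main one has its alanine last. That is known for just one overexpressed, tagged protein in one strain, so I have to test my own system.

I'll end the peptide at the motif threonine and search monomers and dimers with and without L-Ala (71.037 Da per stem), keeping sugar-bearing forms too. Then I'll fragment the main anchor ion, counting only concordant ions that the protein's residues can't explain.

For a 372.164 Da stem, Glu goes first if I see a 129.043 Da loss leaving y ions at +243.122 Da, together with the 89.05 Da loss that supports a terminal Ala. L-Ala goes first only if 71.037 or 200.080 Da is lost instead. If neither pattern is clean, my figure will give the composition and mark the order unresolved.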